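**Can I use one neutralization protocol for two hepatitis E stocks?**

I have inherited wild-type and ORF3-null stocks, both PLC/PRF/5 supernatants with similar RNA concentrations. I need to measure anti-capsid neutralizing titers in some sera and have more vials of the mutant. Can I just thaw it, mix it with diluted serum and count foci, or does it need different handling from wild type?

**Best answer:** Use one protocol, but include detergent for both. People expect ORF3-null virus to be naked, yet PLC/PRF/5 cells release it readily with a membrane covering the capsid. If you simply thaw and mix, good sera can read as negative.

Give clarified supernatant 2 hours at 37°C in 1% sodium deoxycholate, keeping some mock-treated. Follow with a 50 kDa polyethersulfone spin filter at about 3,300 × g for 10 minutes and keep the retentate. If similarly processed plain medium hurts your cells, add buffer exchanges.

Titrate afterward by foci, because equal RNA does not mean equal infectivity. This behavior has not been established across strains, so try known positive and negative sera on both treated and mock-treated virus. You should see the positive serum neutralize after stripping, and the RNA peak should become denser on iodixanol.

For unknowns, start with around 100 focus-forming units, fourfold dilutions and an hour at 37°C. Quote the reciprocal dilution that halves the foci as an anti-capsid titer, without inferring protection.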